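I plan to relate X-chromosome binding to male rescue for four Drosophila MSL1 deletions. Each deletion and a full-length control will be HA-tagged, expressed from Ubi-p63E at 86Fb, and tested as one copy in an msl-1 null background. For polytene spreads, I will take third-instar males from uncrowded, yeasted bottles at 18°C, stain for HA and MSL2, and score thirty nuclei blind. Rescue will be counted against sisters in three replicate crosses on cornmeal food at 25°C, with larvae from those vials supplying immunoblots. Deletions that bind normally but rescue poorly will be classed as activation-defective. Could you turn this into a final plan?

Your activation-defective class requires that a protein be bound to the X in the males it fails to rescue. As written, you observe binding at 18°C and rescue at 25°C. A deletion that weakens folding or complex assembly could coat the X in the cold and leave it in the warmth, giving exactly the pattern you would attribute to failed activation. I cannot say whether any of these four will be temperature-sensitive, but it is a credible risk when removing parts of a scaffold protein. The 25°C immunoblots would reveal degradation, yet would miss a stable protein that no longer localizes.

Other explanations are better covered. The shared promoter, landing site and copy number make differences in transcription unlikely, while the full-length control will show whether the tag or expression level compromises rescue. The null background excludes recruitment through endogenous MSL1, and MSL2 staining with blind scoring should expose a retreat to high-affinity sites. Counting against sisters accounts for differences in the productivity of the crosses.

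For the final plan, keep the constructs, rescue crosses and immunoblots as described, but take the polytene males from the same uncrowded 25°C crosses, setting aside parallel vials for larval collection so that adult counts are not depleted. Score thirty nuclei per genotype blind, drawn from several larvae across the three replicates. The chromosomes may spread less beautifully, but should remain scorable. Class a deletion as activation-defective only if protein level and X binding match full length at 25°C while rescue is poor. If its males die too early to provide spreads at that temperature, leave it unclassified.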